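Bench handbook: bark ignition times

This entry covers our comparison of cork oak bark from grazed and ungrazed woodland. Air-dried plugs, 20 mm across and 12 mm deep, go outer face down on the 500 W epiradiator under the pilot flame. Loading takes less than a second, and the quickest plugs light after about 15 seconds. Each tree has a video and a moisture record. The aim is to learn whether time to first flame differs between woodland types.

The usual practice is to put samples straight on the disc, which can fail with fine fuels such as grass because they ignite as they land. Those need a mesh support about 1 cm higher. Our plugs take at least fifteen times as long to light as to load, so keep using direct contact.

1. Let the disc reach a stable temperature before every run, because drift changes the delay.
2. Keep plug dimensions and pilot flame position constant, since both can affect ignition.
3. Randomise the running order so that woodland type is not confounded with time of day.
4. Measure from first contact to first flame on the video, giving every operator the same endpoints. Record any failure to ignite so that resistant bark is not silently dropped.
5. Clear away residue between runs, as it insulates the next plug.
6. Compare woodland types using tree means, with site as a random effect, because neighbouring trees share conditions.
7. Report moisture with the delays, since damper bark could explain a difference.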